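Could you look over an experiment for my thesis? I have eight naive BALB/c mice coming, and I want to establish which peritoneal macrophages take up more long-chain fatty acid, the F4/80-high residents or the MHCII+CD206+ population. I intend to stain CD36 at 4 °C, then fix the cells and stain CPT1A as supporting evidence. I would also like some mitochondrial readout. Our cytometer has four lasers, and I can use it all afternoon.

Build the afternoon around a fluorescent fatty acid, because your CD36 stain will give you the reverse of the answer. In the naive peritoneum, residents display more CD36, while MHCII+CD206+ macrophages take up more BODIPY C16 ex vivo. CPT1A is higher in the MHCII+CD206+ cells, but it has not been validated as a predictor of uptake, so keep it as description.

1. Collect each lavage separately and count it. Set aside two aliquots of one million cells per mouse, plus spare cells for single-colour controls.

2. Wash the aliquots in pre-warmed RPMI.

3. Resuspend the first in 200 µl RPMI containing 0.5 mM BSA and 5 µM BODIPY C16. Include 5 nM TMRM and 20 nM MitoTracker Deep Red, which will give you mitochondrial potential and mass in the same cells.

4. Resuspend the second in the same mixture without BODIPY C16. This supplies your background.

5. Incubate both for 20 minutes at 37 °C, staggering the mice so that no tube has to wait for the instrument.

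6. Wash twice in cold PBS containing 2% FBS and 2 mM BSA.

7. Stain for viability, F4/80, MHCII and CD206, using fluorochromes you can separate from the three dyes. Acquire immediately, without fixing. If you still want CPT1A, stain it in leftover cells.

8. Gate live single cells and then the two subsets. For each subset in each mouse, calculate uptake as the BODIPY-channel median with dye minus that subset's median without dye.

9. Present the mitochondrial readings separately as characteristics of the cells. Expect higher potential at similar mass in the MHCII+CD206+ subset.

10. Plot the two uptake values from each mouse joined by a line, and test the eight paired differences. Use that comparison to state in your thesis which subset takes up more fatty acid.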